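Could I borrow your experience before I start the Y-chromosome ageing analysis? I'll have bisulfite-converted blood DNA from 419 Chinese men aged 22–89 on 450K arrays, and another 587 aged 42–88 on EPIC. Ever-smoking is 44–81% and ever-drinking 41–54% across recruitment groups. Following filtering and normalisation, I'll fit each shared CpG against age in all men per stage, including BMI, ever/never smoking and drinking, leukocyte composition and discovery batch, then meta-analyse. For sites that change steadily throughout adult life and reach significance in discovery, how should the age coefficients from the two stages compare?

My first expectation is that they should match. If a site changes steadily through adulthood, its slope per year is the same whether you sample from 22 or from 42, provided both stages use the same methylation scale. The narrower second range affects precision. With similar residual noise and evenly spread ages, its standard errors would be roughly a fifth larger, despite the extra men.

Could pooling smokers and drinkers with abstainers upset that? Exposure does vary between your groups, and tobacco certainly alters blood methylation. But you're adjusting for both habits within each stage, along with leukocyte composition, so different prevalences alone won't pull the slopes apart. Ever/never coding misses dose and time since quitting. For that remainder to change the overall picture, though, it would have to track age closely, strongly affect these particular Y sites, and do so differently in the two stages. Nothing you describe points to that, so I'd keep all the men in.

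Selecting on discovery significance will inflate the borderline estimates somewhat, so those should shrink on replication, while strong hits should barely move. A constant offset between 450K and EPIC goes into the intercept.

So the first expectation holds. The coefficients should have the same sign and similar size, lying near the identity line, with the second-stage values a little smaller on average among the weakest hits.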